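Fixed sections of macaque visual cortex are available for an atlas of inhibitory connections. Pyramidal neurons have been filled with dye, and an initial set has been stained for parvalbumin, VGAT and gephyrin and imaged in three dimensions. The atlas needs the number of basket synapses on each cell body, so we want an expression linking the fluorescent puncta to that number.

Counting gephyrin-paired boutons, the usual practice, misses synapses with scarce scaffold. If a soma has N synapses and a fraction f show gephyrin, the count is C = fN. In mouse neocortex f is roughly 0.65–0.8, but it varies between cells and detection favours large boutons, so no constant recovers N.

Instead, estimate N directly from parvalbumin/VGAT boutons with GABA-A receptor α1 between bouton and soma. Score gephyrin afterwards to obtain f.

Evidence is sparse and mixed, so check gephyrin-negative macaque contacts by serial electron microscopy.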